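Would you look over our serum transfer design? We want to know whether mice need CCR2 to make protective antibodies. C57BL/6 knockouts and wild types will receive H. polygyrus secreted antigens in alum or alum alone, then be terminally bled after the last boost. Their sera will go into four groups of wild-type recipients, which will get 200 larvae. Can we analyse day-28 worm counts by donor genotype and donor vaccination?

Yes. The trouble with CCR2 knockouts comes when they receive the larvae themselves: unvaccinated ones die or must be culled with intestinal bleeding 7–9 days after that dose, removing the baseline. Your knockouts only donate serum, and every infected animal is a wild type with normal monocyte recruitment.

Randomise recipients to the four serum types, give equal volumes, and count worms blind under your normal welfare checks. Keep the day-28 endpoint and test the interaction between donor genotype and vaccination as planned, accounting for any recipients that share a donor.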